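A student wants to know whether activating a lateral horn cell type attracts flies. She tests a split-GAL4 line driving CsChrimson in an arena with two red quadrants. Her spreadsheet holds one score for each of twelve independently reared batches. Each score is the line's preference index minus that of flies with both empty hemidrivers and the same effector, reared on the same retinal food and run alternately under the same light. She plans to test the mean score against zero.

The right null value follows from how a score arises. A raw preference index is (lit − dark)/total. In batch j, write it as

experimental index = bⱼ + a + noise,

where bⱼ is the preference without target activation and a is the activation effect. Testing raw indices against zero goes wrong when the baseline is nonzero. That can happen because empty split-GAL4 flies carrying the effector may approach red light even when empty conventional GAL4 flies do not. An aversive line can then score exactly zero.

Her spreadsheet, however, already subtracts the matched control, whose index is bⱼ + noise. Each entry is therefore

dⱼ = (bⱼ + a) − bⱼ + noise = a + noise.

The baseline has canceled, so neutral neurons give an expected score of zero, and her planned test is right.

She should calculate the scores' mean m and standard deviation s, then use t = m/(s/√12) with 11 degrees of freedom. The 95% confidence interval is m ± 2.20s/√12. An interval wholly above zero indicates relative approach, and one wholly below indicates relative avoidance.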